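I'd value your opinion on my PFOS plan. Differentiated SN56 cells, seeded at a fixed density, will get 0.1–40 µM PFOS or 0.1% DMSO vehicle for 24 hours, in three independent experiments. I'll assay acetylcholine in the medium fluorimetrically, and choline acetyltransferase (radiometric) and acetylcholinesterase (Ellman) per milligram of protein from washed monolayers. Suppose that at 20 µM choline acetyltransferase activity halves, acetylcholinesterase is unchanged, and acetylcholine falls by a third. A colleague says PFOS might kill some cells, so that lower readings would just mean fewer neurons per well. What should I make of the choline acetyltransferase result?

Let's write down what the assay gives us: labelled acetylcholine formed per minute, divided by milligrams of protein in the washed monolayer. Now suppose PFOS does nothing except kill half the cells, which detach. We lose half the enzyme and half the protein, so the ratio stays where it was. Having fewer neurons per well cannot by itself halve this reading. It could lower acetylcholine in the medium, because that measurement has no such denominator.

Could damaged cells stay attached and leak soluble choline acetyltransferase while keeping membrane-bound acetylcholinesterase? They could, but they would lose much of their other soluble protein too, and washing removes many such cells. To halve the ratio, we would need well over half the monolayer to be leaky remnants. That should be obvious under the microscope, and would tend to raise acetylcholinesterase per milligram, which is unchanged. Selective loss of a highly cholinergic subpopulation is also a stretch in one cell line with that second marker steady.

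Could PFOS carried into the assay suppress the reaction directly? Some will remain with the cells, but washing and dilution should leave the free concentration well below the exposure level. It would need to be a fairly potent inhibitor, and nothing here points to that. Mixing treated and control lysates would check this if we later pursue the mechanism.

We should therefore read the result as a real reduction of about 50% in choline acetyltransferase specific activity in the remaining cells at 20 µM. Some death may occur alongside it, and we have not distinguished less enzyme from less active enzyme. The fall in acetylcholine fits reduced synthesis, but your colleague's objection does apply to that measurement, so we should compare it with protein per well before counting it as support.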